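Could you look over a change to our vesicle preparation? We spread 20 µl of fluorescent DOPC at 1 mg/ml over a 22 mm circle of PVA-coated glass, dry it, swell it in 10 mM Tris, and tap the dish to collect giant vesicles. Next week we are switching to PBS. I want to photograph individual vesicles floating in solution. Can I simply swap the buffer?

You should change the lipid load and the harvest as well. At the salt concentration of PBS, DOPC swells into tightly spaced domes that remain attached to the PVA. The tap that frees separate spheres in your Tris will release those domes as dense clusters.

Cut the lipid to 5 µl over the same circle, spreading it uniformly so the vesicles have room between them. Dry it under vacuum for two hours or more, then swell it in 1 ml of PBS for about an hour at room temperature. To harvest, hold a pipette just above the film and gently draw up and expel 200 µl. Leave out the tap entirely. Avoid sonication too, since even seconds of it produce smaller, damaged vesicles.

Treat the viewing chamber with 3 mg/ml beta-casein for five minutes to prevent bursting, and load it with a cut tip. Look there for clean, solitary rings about 10–100 µm wide. Yields have not been quantified, so regard 5 µl as a first try and go lower if clusters persist.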